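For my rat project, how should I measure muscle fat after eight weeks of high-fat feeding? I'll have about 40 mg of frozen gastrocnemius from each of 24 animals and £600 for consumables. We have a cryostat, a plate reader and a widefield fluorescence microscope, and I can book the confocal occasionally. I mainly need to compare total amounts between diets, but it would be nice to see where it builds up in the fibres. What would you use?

I'd use an enzymatic triglyceride kit on the plate reader for totals, plus BODIPY 493/503 sections for location. Both should fit £600, but get quotes.

Cut a few 10 µm sections first, then extract about 25 mg of weighed tissue in 2:1 chloroform:methanol. Dry the lipid phase, redissolve in kit-compatible solvent or detergent, and assay in duplicate, reporting per mg wet weight. Trial dilutions on spare muscle. Trim visible fat and sample the same region throughout, because adipocytes and the red versus white gastrocnemius difference can swamp a diet effect.

Fix sections in 4% formaldehyde, label laminin in far red, and stain with 1 µg/ml BODIPY for 30 minutes. Widefield will show which fibres accumulate fat, so save the confocal for droplet position. Oil Red O is a cheaper alternative for comparing whole fibres, but it may exaggerate the share of lipid near the fibre edge, so confirm any such pattern with BODIPY.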